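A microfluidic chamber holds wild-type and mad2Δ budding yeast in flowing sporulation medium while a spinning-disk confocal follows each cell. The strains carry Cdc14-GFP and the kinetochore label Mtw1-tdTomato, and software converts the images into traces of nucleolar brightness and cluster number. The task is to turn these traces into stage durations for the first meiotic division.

Most people would first have the software call anaphase when nucleolar Cdc14 drops. Consider what that measures. Let kinetochores recluster at t0 (prophase exit) and split at t1 (metaphase I entry), and let anaphase begin at t2. If Cdc14 leaves at r, then

apparent metaphase = r − t1 = (t2 − t1) − (t2 − r).

Every minute by which release anticipates anaphase is subtracted from metaphase. In mad2Δ and mad1Δ, unlike wild type or mad3Δ, release often precedes even splitting, making the result negative.

The endpoint must therefore track separation itself. Homologs part when arm cohesin is cleaved, so image Rec8-GFP in place of Cdc14-GFP. Define t2 as the first frame of abrupt, sustained bulk loss, ignoring the pericentromeric remnant. Calibrate the threshold against poleward separation in each genotype, then fix one rule. Disable any filter that rejects out-of-order cells.

Finally, t2 − t0 = (t1 − t0) + (t2 − t1). Deleting MAD2 enlarges the first term and shrinks the second. The changes offset each other, so export both terms with their sum.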